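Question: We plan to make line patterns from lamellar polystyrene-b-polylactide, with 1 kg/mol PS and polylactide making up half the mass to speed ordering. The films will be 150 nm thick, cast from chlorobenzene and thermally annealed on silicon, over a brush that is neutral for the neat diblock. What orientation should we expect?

Best answer: You're carrying a surface calibration over to a different formulation. An interface responds to whatever actually touches it, and small molecules can be overrepresented there, shifting the balance between orientations. Your oligomers may crowd against the brush. If that favors flat layers, you'll get no lines, and might wrongly decide that the blend can't order.

There is a precedent in PS-b-PMMA. A roughly 70% styrene brush stands neat cylinders upright, yet heavy loading with very short homopolymer gives horizontal cylinders and mostly vertical lamellae, even through 300 nm, probably because those chains seek the substrate. For your chemistry, this is grounds to distrust the neat result, but it doesn't give the direction.

Anneal the actual blend beside a neat control and run GISAXS. Vertical lamellae should give in-plane peaks at integer multiples of the primary position, without a ring. Horizontal ones can hide behind the beamstop, so also image a cross section down to the brush.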